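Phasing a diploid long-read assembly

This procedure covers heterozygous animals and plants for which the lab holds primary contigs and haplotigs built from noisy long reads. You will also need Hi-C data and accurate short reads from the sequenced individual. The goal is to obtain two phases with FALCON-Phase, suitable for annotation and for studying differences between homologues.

Haplotigs arise where homologues differ enough to assemble separately. Their ends may have no counterpart on the primary, and default placement discards such unaligned ends.

1. Run Merqury on the combined input to establish a baseline. Missing k-mers at half the homozygous depth represent absent heterozygous sequence.
2. Apply purge_dups to remove redundancy, purge the haplotigs again, and name them after their primaries. Record length and completeness.
3. **Make the placement script report zero and full length as each placed haplotig's start and end.** Keep its aligned location on the primary. This step matters most, potentially saving tens of megabases. Skip it only if your version loses little.
4. Mince, and reconcile output length with input, counting unplaced haplotigs separately to isolate trimming. Map Hi-C reads and phase.
5. Repeat Merqury on both phases combined. The missing heterozygous peak should hardly change. Check duplication within each phase too.
6. Annotate pseudohaplotypes, but compare unzip-style haplotigs with phased primaries, because copied primary sequence makes pseudohaplotypes falsely alike.

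Support for the edit is limited, and retained ends may be misplaced. Verify important ones with spanning reads.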